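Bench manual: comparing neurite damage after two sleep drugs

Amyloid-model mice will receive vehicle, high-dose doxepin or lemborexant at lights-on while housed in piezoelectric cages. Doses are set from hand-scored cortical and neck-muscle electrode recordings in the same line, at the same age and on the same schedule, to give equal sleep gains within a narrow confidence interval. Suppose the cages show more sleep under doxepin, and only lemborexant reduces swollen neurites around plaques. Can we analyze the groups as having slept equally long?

A hasty report would declare the groups unmatched and recommend less doxepin, spoiling a good match. Piezo scoring relies on movement and breathing, and it can overstate sleep more under a sedating drug than under another sleep drug. That undermines a comparison when piezo readings are the evidence for equal sleep. Here the doses were matched by EEG/EMG, so piezo error played no part in choosing them.

1. Keep the doses. The electrode recordings already cover these drugs, this line and this schedule, so further surgery is unnecessary.
2. Report the between-drug difference in EEG sleep with its confidence interval, because that is what supports the match.
3. Label the cage totals "piezo-estimated sleep." A higher indirect reading does not overturn a direct measurement.
4. Compare neurite damage as usual, with one value per mouse, since the mouse is the unit treated. Test the drugs directly against each other as well as against vehicle.
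5. If that direct comparison favors lemborexant, conclude that total sleep duration does not explain its advantage.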